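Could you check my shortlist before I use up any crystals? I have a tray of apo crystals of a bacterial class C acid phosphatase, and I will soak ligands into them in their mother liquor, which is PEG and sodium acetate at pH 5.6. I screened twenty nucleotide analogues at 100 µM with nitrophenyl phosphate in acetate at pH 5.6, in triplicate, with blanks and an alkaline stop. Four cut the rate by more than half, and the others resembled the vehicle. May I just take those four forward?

Yes, go ahead with those four. An acidic screen can miss compounds that inhibit only near pH 8, which matters when the ligand will be used at a different or undecided pH. Your soaks take place at pH 5.6, exactly where you measured inhibition, so an alkaline screen would add nothing to this choice. Run a dose series in the same acetate buffer, divide each blank-corrected rate by the vehicle rate, and soak the most potent first, well above its inhibitory concentration if solubility allows. Inhibition cannot guarantee ligand density, so prepare several crystals for each.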